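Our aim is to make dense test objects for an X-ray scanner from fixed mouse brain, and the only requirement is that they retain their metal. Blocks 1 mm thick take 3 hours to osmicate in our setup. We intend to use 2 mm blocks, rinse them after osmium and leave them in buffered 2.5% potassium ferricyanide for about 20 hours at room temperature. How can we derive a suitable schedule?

The osmium that an X-ray scan registers is whatever entered the block and was not removed afterward:

osmium retained = osmium deposited − osmium lost.

Deposition throughout the block requires the first bath to reach the center. As a rule of thumb, penetration depth x grows with the square root of time t. Thus x₂/x₁ ≈ √(t₂/t₁), which rearranges to t₂ ≈ t₁(x₂/x₁)². The center now lies 1 mm deep instead of 0.5 mm, giving 3 × (1/0.5)² = 12 hours.

The loss term becomes a concern when osmicated brain sits in a separate bath of potassium ferrocyanide. That reagent clears osmium from the outer layers first and removes more the longer it acts, so its duration has to be chosen independently. The bath here is ferricyanide, which avoids this washout. Since retaining metal is the sole requirement, the planned soak needs neither shortening nor a series of trial durations.

Osmicate the 2 mm blocks for about 12 hours, rinse, and give them the 20 hours in ferricyanide as intended.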